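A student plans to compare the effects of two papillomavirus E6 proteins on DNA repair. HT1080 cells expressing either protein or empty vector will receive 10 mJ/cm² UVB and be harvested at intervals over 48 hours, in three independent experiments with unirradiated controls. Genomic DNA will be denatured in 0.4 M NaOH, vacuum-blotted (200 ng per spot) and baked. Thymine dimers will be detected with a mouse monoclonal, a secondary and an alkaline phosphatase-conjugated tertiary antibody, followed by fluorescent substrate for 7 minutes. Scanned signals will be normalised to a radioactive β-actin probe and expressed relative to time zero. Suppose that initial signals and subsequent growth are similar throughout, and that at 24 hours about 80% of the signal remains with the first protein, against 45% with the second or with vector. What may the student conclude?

The student may conclude that the first E6 protein slows thymine dimer removal in HT1080 cells, while the second has no detectable effect, provided the three experiments agree.

Normalisation to β-actin corrects for loading, and similar growth excludes unequal dilution of dimers by replication. Saturation of the membrane or amplified detection could make signal disproportionate to damage. However, all groups start at similar signals and share the same DNA load and detection, so equal repair would still give equal readings. Saturation would tend to understate removal throughout, and could not create the gap between 80% and 45%. Those figures should be reported as signal remaining, and they support impaired repair with the first protein.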